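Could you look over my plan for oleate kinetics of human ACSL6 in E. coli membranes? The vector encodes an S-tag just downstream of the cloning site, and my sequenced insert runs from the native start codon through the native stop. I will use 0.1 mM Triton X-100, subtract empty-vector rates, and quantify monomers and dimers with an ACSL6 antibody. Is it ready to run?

That downstream tag caught my eye, because extra residues beside a moving part can hamper a protein while leaving it apparently healthy. On this acyl-CoA synthetase, a short C-terminal tag can lower activity about tenfold relative to an N-terminal one, probably by interfering with closure of the catalytic site. Labs disagree about the effect, so anyone using such a fusion should check it against untagged enzyme.

For that to happen, though, the tag must be part of the protein. Your insert includes its own stop codon, so translation ends before the S-tag and your enzyme has its native C-terminus. You are already making the untagged reference, and your antibody doesn't need a tag to detect it. Go ahead as planned, keep substrate conversion below 20%, and fit Vmax and Km to the background-subtracted rates per amount of enzyme.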